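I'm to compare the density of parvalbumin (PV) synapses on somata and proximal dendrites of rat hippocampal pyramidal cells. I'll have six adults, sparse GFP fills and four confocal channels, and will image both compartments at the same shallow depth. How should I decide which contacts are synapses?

Antibody penetration shouldn't skew this, since the depths match. But whichever marker I choose becomes an entry requirement, and real cases that lack it will vanish unexamined, often from one class. Microbiologists who sort bacteria with a sugar-binding protein lose rare binders this way, by insisting that each also be detected before sorting.

My habitual requirement would be gephyrin. In mouse neocortex it misses a fifth to a third of somatic PV synapses, but about a tenth of dendritic ones. For rat hippocampus that's only a suspicion, though it would make me understate somatic input.

So I won't require gephyrin. I'll image GFP, PV, VGAT and GABA-A receptor α1, and score VGAT-positive PV boutons within 0.15 µm of a receptor punctum on the filled cell, considering γ2 if subunits vary. I'll shift the receptor channel to estimate chance hits, then measure misses separately on somata and dendrites against a subset identified by electron microscopy.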